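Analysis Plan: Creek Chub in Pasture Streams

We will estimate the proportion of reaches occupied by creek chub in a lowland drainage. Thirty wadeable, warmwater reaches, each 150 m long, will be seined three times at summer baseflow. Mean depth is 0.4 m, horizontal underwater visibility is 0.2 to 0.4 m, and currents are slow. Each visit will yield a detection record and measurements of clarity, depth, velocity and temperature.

Seining needlessly misses occupied reaches when open-water fish could be identified by a snorkeler, an advantage that persists down to about 1 m visibility. Visibility here is at most 0.4 m, so observers could not reliably see the chub. We will seine as scheduled.

We will fit a standard occupancy model, with logit detection depending on clarity, depth, depth squared, velocity and temperature. We will report occupancy with its uncertainty interval, together with the chance of missing an occupied reach, (1 − p)³, where p is per-visit detection.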